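A slow enzyme reaction might suggest that blood contains little oxidised glutathione. After cleanup with dichloromethane, that reading can be wrong: traces of solvent probably restrain the measuring enzyme, while untreated standards run at full speed.

A negative PCR from a sheep's nose can deceive too. Inhibitory material persists in the purified DNA, and diluting it can uncover the bacterium. Both samples carry something that obstructs their own measurement.

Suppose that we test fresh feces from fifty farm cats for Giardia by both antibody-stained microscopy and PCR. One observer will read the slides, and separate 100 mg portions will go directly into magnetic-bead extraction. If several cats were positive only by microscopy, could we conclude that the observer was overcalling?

Only one test depends on an enzyme working in a crude extract, where carryover can erase weak signals.

- Solvent or swab residue matches fecal inhibitors.
- The glutathione enzyme matches the polymerase.
- Missed sheep match infected cats with negative PCRs.

We might therefore reject correct microscopy.

Nearly every direct cat extract can be inhibited, so retest before judging. Working in a hood, shake 100 mg in 1 mL of 2:1 chloroform:methanol, spin, and extract the thoroughly dried solids. Expect the delay to shrink by three to four cycles. Include known positives to check for DNA loss, and add control DNA to each reaction. Dilute or repurify extracts lagging water by more than one cycle before calling them negative.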